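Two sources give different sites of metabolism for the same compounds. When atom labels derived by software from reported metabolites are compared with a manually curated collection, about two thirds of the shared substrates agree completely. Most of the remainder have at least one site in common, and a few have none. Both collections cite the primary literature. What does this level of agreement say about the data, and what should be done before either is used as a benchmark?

That level of agreement is unsurprising, and suggests that both collections are broadly sound but differ in conventions and coverage. It doesn't mean that a third of either is wrong. It does mean that small differences between models could reflect the labels, and even agreement isn't proof when both used the same paper.

The likely causes, roughly in order, leave different signs:

- Coverage differs when the sources use different papers, species or enzymes, or one omits minor metabolites. One set of sites will often be a subset of the other.
- Conventions differ, such as labelling the carbon or the nitrogen in an N-dealkylation, or one or all symmetry-equivalent atoms. Look for adjacent or equivalent sites.
- Software can mismap atoms or treat a multistep metabolite as one reaction, giving extra or implausible sites. When records omit co-reactants, RXNMapper can map an existing atom into an added group, leaving labels only partly right. If it was used, relabel the partial matches with maximum common substructure alignment or LocalMapper and see whether the extra sites disappear.
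- Curators make transcription errors, and papers sometimes locate a hydroxylation only to a ring or fragment.

I would first standardise the structures, put both sets on a common atom numbering, merge equivalent atoms and apply one labelling rule per reaction type. Restrict both to the same biological scope, then recalculate agreement by reaction type. Use overlap of the labelled sites, since per-atom accuracy is inflated by all the unreactive atoms, and count exact and partial matches separately.

Next, read the original papers for every compound with no shared site, about 30 to 50 partial matches and 20 or so full matches. Comparing citations first is a quick way to separate coverage from interpretation. Ideally, have two people judge independently, and fix any systematic fault across the whole collection.

For the benchmark, use the agreed and adjudicated labels as the main test set, and mask uncertain atoms when scoring. Keep the disputed compounds as a separate set, because dropping them favours easy cases. Split by scaffold and remove overlap with training data. If there is no time to adjudicate, score against each source separately with bootstrap intervals, and trust only rankings that hold on both.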